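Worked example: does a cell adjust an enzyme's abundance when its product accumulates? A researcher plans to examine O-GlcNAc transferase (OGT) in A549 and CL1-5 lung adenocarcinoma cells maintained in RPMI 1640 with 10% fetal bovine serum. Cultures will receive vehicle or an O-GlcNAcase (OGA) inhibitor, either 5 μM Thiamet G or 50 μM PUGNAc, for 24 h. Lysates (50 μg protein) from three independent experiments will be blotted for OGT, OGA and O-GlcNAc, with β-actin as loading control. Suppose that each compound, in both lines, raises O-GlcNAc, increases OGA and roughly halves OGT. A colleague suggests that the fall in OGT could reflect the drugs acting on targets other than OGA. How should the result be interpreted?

Let's start with the cycle. OGT adds O-GlcNAc to proteins and OGA removes it, so blocking OGA makes the modification accumulate. If the cell defends a set level, we expect it to make less of the adding enzyme and more of the removing one. We see both changes, and 24 hours allows time for altered expression and protein turnover.

Now we give the colleague's idea a fair hearing. PUGNAc also inhibits lysosomal hexosaminidases, so on its own, at 50 μM, it would leave real doubt. Thiamet G, however, is structurally different and highly selective for OGA over those enzymes, which should be largely spared at 5 μM. If PUGNAc's side activity lowered OGT, we would expect the compounds to disagree, yet both roughly halve it in both lines. We would need a second shared target, or two separate side effects that happen to match.

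Could general toxicity or reduced protein synthesis do it? A short-lived protein could fall relative to stable actin, but OGA rises in the same lysates. That fits poorly with a general shutdown and well with compensation.

We should therefore read the result as feedback regulation: inhibiting OGA raises O-GlcNAc, and the cells respond by lowering OGT and raising OGA. O-GlcNAc stays high because the additional OGA is inhibited too. An off-target explanation is unlikely. The blots leave open whether OGT falls through transcription, splicing, translation or degradation, but they support the conclusion that these cells adjust its abundance when its product accumulates.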